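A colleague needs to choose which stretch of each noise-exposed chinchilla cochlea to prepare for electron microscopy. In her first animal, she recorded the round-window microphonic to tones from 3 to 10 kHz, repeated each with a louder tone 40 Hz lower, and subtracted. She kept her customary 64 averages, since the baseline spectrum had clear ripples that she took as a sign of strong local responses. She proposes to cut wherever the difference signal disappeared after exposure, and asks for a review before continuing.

Using a suppressor next to the probe is the customary choice, but it leaves so little signal that a disappearance could send you to healthy tissue. It acts at the probe's traveling-wave peak, where currents of differing phase mostly cancel. Around 4 kHz, the remainder is roughly 18 dB below the unsuppressed microphonic. The ripples are no reassurance, since a component that weak can produce 2 dB from peak to trough.

For the remaining animals, make the suppressor 2.1 times the probe frequency. It then acts on more basal cells whose currents reinforce one another, giving a residual only about 8 dB down. Choose tissue by the suppressor frequency. Using the probe frequency would put your cut about an octave too far toward the apex.

Sweep the suppressor from 3 to 10 kHz at 55 dB SPL, with the probe following at 30 dB SPL from another speaker. Resist raising the suppressor level, which may blur the lesion. At each probe frequency, subtract the complex amplitude with both tones from that with the probe alone.

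Increase the averaging too. With independent noise, a residual D dB down needs 2 × 10^(D/10) times as many averages to match the single-tone quality. Your 64 become roughly 800 per condition, whereas your present spacing would need about 8,000.

Record everything twice and treat half the difference as noise. Keep points whose baselines exceed it by at least 6 dB and agree within about 5 dB. Where the probe is under about 2 kHz, distrust steep phase slopes, which may be neural.

Finally, plot residual loss against suppressor frequency and convert the dip to distance with a chinchilla frequency-place map. Support for this localization is slim and does not cover apical lesions, so confirm that compound action potential threshold shifts point to the same region before cutting.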